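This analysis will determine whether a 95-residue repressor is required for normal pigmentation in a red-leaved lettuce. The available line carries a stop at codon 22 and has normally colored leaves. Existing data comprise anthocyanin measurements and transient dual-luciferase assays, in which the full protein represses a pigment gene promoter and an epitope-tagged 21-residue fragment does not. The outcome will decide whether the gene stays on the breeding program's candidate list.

The line will not be classified as null from the tagged fragment, because even a small tag may disable an otherwise fully active peptide. Evidence for this is limited to one protein, so we will test it directly.

After listing the allele's possible products, including those from downstream in-frame starts, we will build a comparator that makes none by removing all such starts along with the first. The primary assay will compare this null with the exact untagged nonsense allele, alongside wild type and empty vector. Transcripts will otherwise match.

Retained activity will be calculated from firefly-to-Renilla ratios as (null − mutant)/(null − wild type). Values close to zero will support loss of repression, and values close to or exceeding one will indicate retention. Tagged constructs will count only if they agree with their untagged counterparts.

Pigment will then be measured in null plants. A defect confined to them will prompt a rescue test with the untagged fragment, while normal pigment will establish dispensability under those conditions. Until then, the gene remains a candidate.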